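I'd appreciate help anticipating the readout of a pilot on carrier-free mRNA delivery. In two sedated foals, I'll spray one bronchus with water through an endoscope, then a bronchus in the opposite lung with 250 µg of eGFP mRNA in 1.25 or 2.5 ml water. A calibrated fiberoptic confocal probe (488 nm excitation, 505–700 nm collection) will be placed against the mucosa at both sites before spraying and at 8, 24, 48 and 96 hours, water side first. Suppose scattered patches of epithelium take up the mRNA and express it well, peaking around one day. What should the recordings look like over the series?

At 488 nm, bronchial mucosa has its own fluorescence, mainly from subepithelial elastin, and your collection band will include it. To be mistaken for transfection, though, it would have to appear as new cell-shaped signal, on the mRNA side only, that rises and then fades. Elastin forms a fairly stable fibrous pattern, which your baseline and water recordings will show, and well-expressing cells should stand out against it. Irritation from water or probe contact might add a few fluorescent inflammatory cells, but these are unlikely to resemble bright epithelial patches.

Sampling matters more for the shape of the series. The probe sees a field roughly half a millimetre across and cannot return to exactly the same cells, so one placement could miss a patch. Sweeping several spots within each sprayed area makes it unlikely that you would miss good expression altogether.

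Expect both sites to show similar fibrous background before spraying, with the water side staying much the same throughout. On the mRNA side, some fluorescent cells will probably be visible by 8 hours. At 24 hours you should see the clearest bright cellular clusters, moving in and out of view between stretches of ordinary background. Because eGFP has a half-life of roughly a day, they should remain evident at 48 hours and be dimmer or near background by 96. Judge this from cellular appearance and the fraction of positive frames at fixed display settings, since averaging whole recordings will dilute the patches.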